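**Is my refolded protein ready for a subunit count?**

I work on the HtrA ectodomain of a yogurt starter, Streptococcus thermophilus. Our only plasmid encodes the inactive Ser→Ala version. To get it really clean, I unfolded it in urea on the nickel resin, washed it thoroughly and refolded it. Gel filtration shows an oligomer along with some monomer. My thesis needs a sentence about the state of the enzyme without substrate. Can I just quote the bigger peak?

**Best answer**

Mutate the alanine back to serine and measure that protein. The inactivating substitution can change HtrA assembly, even yielding hexamers where the wild type is monomeric. Your urea wash may have removed bound peptides, but every refolded chain still carries the mutation, whose effects can reach as far as the PDZ domain.

Keep the same ends and tag, and purify both proteins without denaturant. The active one may well stay intact. Check its length on a gel and confirm β-casein cleavage (10 µM each, 37°C). Then compare the two on a calibrated column at matching loads, say 10, 50 and 200 µM, across roughly pH 6 to 9. Apparent mass over sequence mass estimates the count, and light scattering settles borderline cases.

Quote the substrate-free wild-type result, even if it is a monomer and you expected a trimer. Call any extra species mutant-associated. The warning rests on a single enzyme, so your two proteins may agree, in which case you can keep using the mutant.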